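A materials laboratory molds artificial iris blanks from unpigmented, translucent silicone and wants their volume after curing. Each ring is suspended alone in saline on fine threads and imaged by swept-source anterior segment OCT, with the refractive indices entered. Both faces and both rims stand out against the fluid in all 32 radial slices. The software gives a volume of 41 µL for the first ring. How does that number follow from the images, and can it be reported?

OCT records backscattered light, and software outlines the visible material. Rotating an outlined area A, with its centroid at radius r, sweeps out 2πrA. Each of 64 half-slices represents 1/64 of a turn, giving V ≈ (π/32) Σ(A × r).

Missing outer edges therefore cost most. In living eyes, pigment hides the iris root and the pupil margin merges with the lens, so automatic volumes can run 7-10% low and need retracing. This ring has no pigment or adjoining lens, and every boundary shows. Report 41 µL without adjustment.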